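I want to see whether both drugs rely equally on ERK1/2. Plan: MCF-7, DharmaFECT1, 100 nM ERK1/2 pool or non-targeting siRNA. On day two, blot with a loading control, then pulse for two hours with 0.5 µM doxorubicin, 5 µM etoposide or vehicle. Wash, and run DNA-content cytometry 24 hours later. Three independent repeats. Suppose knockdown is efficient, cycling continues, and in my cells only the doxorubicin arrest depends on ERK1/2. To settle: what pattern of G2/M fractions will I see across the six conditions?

Doxorubicin is fluorescent, and its emission overlaps that of propidium iodide, so drug retained in the nuclei could affect the DNA histograms in a way that etoposide cannot. To change my answer, it would have to blur the 2N and 4N peaks together or distort them differently in the two siRNA groups. After only two hours at 0.5 µM, a wash and a day in fresh medium, its signal will be very small beside a saturating DNA stain. Both doxorubicin groups also receive the same exposure, and a slight shift in peak position does not change the proportion of cells in each peak. The fractions can be read normally.

Since knockdown is efficient and the cells keep cycling, both siRNA groups will continue to deliver cells to G2. Differences in accumulation will therefore reflect how well the cells are held there.

With vehicle, the non-targeting and ERK1/2 siRNA cultures should both show a low, similar G2/M fraction, roughly 10–20% for cycling MCF-7.

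With doxorubicin, the non-targeting culture should show a clear rise, perhaps to roughly 40–60%. In the knockdown culture, more cells will divide and return to 2N, so the fraction will be substantially lower. It will approach the vehicle value if the dependence is complete and be intermediate if residual ERK or other pathways sustain part of the arrest.

With etoposide, both cultures should show a raised G2/M fraction of about the same size. This need not equal the doxorubicin peak, because the doses are not necessarily equally damaging.

For each repeat, I'll subtract the matching vehicle value and test whether the effect of knockdown differs between drugs. I expect two low vehicle values, three high drug-treated values, and one selectively reduced value for doxorubicin with ERK1/2 siRNA, showing that the two drugs do not rely equally on ERK1/2.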